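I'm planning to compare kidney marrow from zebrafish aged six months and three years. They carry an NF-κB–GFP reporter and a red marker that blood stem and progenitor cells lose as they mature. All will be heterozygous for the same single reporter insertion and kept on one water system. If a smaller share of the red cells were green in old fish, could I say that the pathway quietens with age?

Many reviewers would ask about transgene dosage, but your shared single insertion settles that. The harder problem is that membership of your counted population is temporary. When members pass through faster, fewer are present at any moment, even if just as many arrive. Bacteriologists meet this with ParB, a protein that closes around DNA to load: it loads abundantly, yet the closed form is scarcely detectable, probably because reopening is so quick.

If activation hastens maturation in old fish, green cells would stop being red, and you would mistake their departure for quiet. I can only suspect this in zebrafish. In ageing mice, though, reporter-positive blood stem cells can become proportionally rarer as basal signaling increases, perhaps through differentiation combined with activity too faint to register.

Sort fresh red cells regardless of GFP and measure endogenous NF-κB target transcripts, adding phospho-p65 if you have a validated antibody. Give both ages a strong inflammatory stimulus to see whether the reporter remains inducible, and compare how well green and non-green cells sustain themselves after transplantation. Claim a decline only if the endogenous readouts show one.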